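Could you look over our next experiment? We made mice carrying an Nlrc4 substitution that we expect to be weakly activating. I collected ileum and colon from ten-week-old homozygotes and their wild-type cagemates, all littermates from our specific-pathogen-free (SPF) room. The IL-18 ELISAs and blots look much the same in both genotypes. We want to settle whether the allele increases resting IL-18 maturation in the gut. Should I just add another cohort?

Rederive the line germ-free instead. Commensals induce enough IL-18 to hide a mild mutation, even between cagemates. Without them, wild-type IL-18 should nearly disappear, while mutation-driven IL-18 can persist.

Assay matched littermates of both genotypes, germ-free and SPF, together. For each segment, test whether the mutant-minus-wild-type difference is larger germ-free. Confirm that the wild-type background fell, and require a stronger cleaved 18 kDa band in mutants.

Evidence for this approach is limited, and your allele might need microbial ligands, so keep the SPF groups. For now, call your result inconclusive.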